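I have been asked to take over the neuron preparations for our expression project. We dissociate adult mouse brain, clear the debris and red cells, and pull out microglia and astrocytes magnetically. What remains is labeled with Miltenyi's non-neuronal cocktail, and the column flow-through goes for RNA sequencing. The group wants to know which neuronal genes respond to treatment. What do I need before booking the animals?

I need a pilot, because anything poorly labeled flows through. The cocktail can reach 90% purity or better, but it can also leave endothelium or oligodendrocytes. I will check Cldn5 and Olig2 against Map2 by RT-qPCR. If endothelium persists, I will add about 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, I will try anti-O4 depletion before the cocktail. Laboratories get mixed results, so I will retest afterward. Recovery spans tens of thousands to hundreds of thousands of cells or more, so I will measure mine and use low-input libraries throughout if RNA is scarce.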